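Glance at a bacterial family tree with strong support from a thousand resamplings, and you might think that it had passed a thousand independent tests. But every resampling draws on the same aligned sequences. If a few decisive bases are misaligned, the wrong genus can win again and again. Repetition cannot reveal a flaw that all the repeats contain.

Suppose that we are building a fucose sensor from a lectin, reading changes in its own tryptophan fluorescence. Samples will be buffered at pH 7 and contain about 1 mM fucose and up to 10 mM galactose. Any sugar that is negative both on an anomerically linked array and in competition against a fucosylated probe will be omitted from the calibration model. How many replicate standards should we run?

Before counting replicates, look at what they would all inherit: a model chosen by two screens that can fail together. That model is our alignment, and the replicates are our resamplings. The array misses pockets that bury the anomeric hydroxyl, and competition misses pockets that the probe doesn't occupy. A pocket with both properties goes unseen. If galactose binds there and alters fluorescence, we will misreport fucose with excellent precision. Whether it does, and in which direction, has to be measured.

A sugar rejected by both screens can bind as well as fucose does, and with a Kd near 1 mM, our galactose could fill about nine-tenths of its sites. So first measure both free sugars by titration calorimetry. Start with 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar, subtracting sugar-into-buffer heats. If galactose binds, vary it across the standards, and only then set the replicate number from their scatter.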